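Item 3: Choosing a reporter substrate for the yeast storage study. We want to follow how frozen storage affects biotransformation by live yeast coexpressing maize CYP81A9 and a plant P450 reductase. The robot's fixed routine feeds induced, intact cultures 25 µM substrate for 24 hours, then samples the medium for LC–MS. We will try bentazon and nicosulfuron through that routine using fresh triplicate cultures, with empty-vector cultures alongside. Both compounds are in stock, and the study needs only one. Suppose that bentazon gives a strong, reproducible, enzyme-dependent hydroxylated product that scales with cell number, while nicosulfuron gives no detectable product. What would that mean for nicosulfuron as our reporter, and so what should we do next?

Feeding intact yeast and sampling the medium works best for small, stable compounds that enter cells, leave metabolism undisturbed and yield products that come back out. Bentazon would have shown that it meets those conditions well enough. Its product would also tell me that the P450 is folded and receiving electrons from the reductase, so I couldn't blame a nicosulfuron blank on failed expression.

Nicosulfuron has more ways to miss those conditions. It is larger and quite polar, so it may enter poorly or be pumped out. It targets acetolactate synthase, which yeast also has, and its product might stay inside the cells, rearrange or ionise badly. Since CYP81A9 underlies nicosulfuron tolerance in maize, I wouldn't read an empty chromatogram as showing that the enzyme cannot use it.

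Do I need to know which explanation holds? Microsomes, cell extracts or a higher dose might tell me, but the robot will still feed intact cells 25 µM and sample the medium at 24 hours. A compound that gives nothing from fresh cultures under those conditions leaves no signal for storage to reduce. Explaining the blank wouldn't change my choice.

What matters more is whether bentazon could mislead me. The empty-vector comparison excludes host metabolism and spontaneous oxidation as the source of the product. A 24-hour endpoint could hide lost activity if the substrate ran out, but scaling with cell number shows that the readout responds over the tested range. Freezing could alter survival, permeability or regrowth, but those all contribute to the whole-cell performance we want to follow.

I would conclude that nicosulfuron is unsuitable as a reporter in this routine, without concluding that CYP81A9 cannot metabolise it. I'm confident that we should drop it without troubleshooting and start the storage study with bentazon, at a cell density within the range where product scaled.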